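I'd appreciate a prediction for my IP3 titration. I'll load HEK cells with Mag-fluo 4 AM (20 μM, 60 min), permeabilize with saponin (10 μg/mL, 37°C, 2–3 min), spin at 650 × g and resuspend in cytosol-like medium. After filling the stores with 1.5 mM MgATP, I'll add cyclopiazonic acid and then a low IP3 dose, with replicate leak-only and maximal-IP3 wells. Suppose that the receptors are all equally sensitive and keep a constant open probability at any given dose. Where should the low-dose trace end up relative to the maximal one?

I start with what Mag-fluo 4 sees, which is free Ca2+ in the compartments that retain dye. With the pumps blocked, nothing replaces what leaves. A constant open probability then gives roughly exponential emptying, with dose setting the rate. Dye in IP3-insensitive compartments adds the same background at both doses, and if the low dose did nothing, its trace would follow the leak-only wells.

I wonder whether permeabilization could fragment the ER and leave some pieces full. To produce a higher plateau, a substantial share would have to respond to maximal IP3 but never to the low dose. With equally sensitive receptors that keep opening, every fragment containing one eventually drains at either dose, while fragments without any respond to neither. Fragmentation could spread the rates, but it would not separate the endpoints.

So I expect the low-dose trace to fall more slowly and end at the same level as the maximal one. If the recording stops early, it will sit higher but still be converging. I would compare the unsubtracted traces alongside the leak control, since simple subtraction can make slow release look incomplete as the control also drains. A true plateau above the maximal trace would mean that one of the assumptions fails.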